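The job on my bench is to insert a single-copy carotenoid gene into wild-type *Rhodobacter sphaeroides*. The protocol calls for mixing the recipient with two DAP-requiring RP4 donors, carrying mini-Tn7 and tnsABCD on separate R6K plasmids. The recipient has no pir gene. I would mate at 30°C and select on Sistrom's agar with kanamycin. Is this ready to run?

Free plasmid masquerading as an insertion would be most people's concern, but R6K cannot replicate without pir. I'm less comfortable assuming that a routine carries over to this host just because it supplies every function. When success depends on a fleeting overlap between separately delivered parts, one species can give plenty and another next to none. My transposon and transposase are such parts, and this very mating can leave *R. sphaeroides* plates empty. I might then blame the carotenoid gene for being toxic.

So it needs amending. A fourth strain with a conjugal helper plasmid recovers integrants, which I could never have deduced, given that both donors have RP4. The evidence is thin and the mechanism unknown, but the addition is cheap.

I'll use a DAP-requiring pEVS104 strain and bring all washed cultures to OD600 3. My starting mix will be 1 mL recipient, 400 µL helper, 400 µL transposon donor and 200 µL transposase donor. I'll spot several matings on DAP agar and plate the concentrated cells without DAP.

If colonies remain scarce, I'll switch to a recipient already expressing tnsABCD from pBBR1, which does substantially better than wild type without a helper, and cure that plasmid afterwards.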